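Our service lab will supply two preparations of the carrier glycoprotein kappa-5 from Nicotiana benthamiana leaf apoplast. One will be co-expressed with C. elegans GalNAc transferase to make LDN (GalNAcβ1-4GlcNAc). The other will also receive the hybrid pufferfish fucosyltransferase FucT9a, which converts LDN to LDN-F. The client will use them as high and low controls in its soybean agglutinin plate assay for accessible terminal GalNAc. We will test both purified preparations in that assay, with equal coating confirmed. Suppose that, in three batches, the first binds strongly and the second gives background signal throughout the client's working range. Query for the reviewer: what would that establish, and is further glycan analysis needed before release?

It helps to begin with what the lectin sees. Soybean agglutinin binds exposed GalNAc, such as the residue at the end of LDN. In LDN-F that residue is still present, but a fucose on the neighbouring GlcNAc can hinder recognition. Strong binding to the first preparation and little to the second therefore makes chemical sense.

Now consider other ways of getting a low signal. Less protein on the plate would do it, but equal coating has been confirmed. A single failed infiltration would hardly explain the same result in three batches. An unlucky dilution could hide residual binding, but the signal stays at background throughout the range the client uses. On the high side, the lectin can also bind galactose, and proteins can stick nonspecifically. However, both preparations share the carrier and plant host, so binding from those sources should appear in both.

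The plate cannot tell us exactly why binding disappeared. Fucosylation is the likely cause, but adding another enzyme could reduce LDN synthesis, and apoplast hexosaminidases can trim terminal GalNAc. A little unconverted LDN could also lie below detection. These possibilities would matter if we were certifying an LDN-F structure or a percentage conversion. Our client needs materials that reliably read high and low for accessible GalNAc, and a low control does that job whether the residue is masked or absent. Because we are testing in the very assay they will use, mass spectrometry would not change that judgement.

Release both preparations as high and low controls for the client's soybean agglutinin assay, without further glycan analysis. The results would establish, with good confidence, a reproducible difference in lectin-accessible terminal GalNAc across the working range. Describe them by that measured performance on the release sheet, without claiming complete conversion to LDN-F.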